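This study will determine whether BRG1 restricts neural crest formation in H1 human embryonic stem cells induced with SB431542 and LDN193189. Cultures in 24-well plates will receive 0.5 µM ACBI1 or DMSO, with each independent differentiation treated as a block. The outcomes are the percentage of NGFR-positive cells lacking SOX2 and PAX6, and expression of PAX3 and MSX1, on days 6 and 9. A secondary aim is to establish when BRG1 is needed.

The primary contrast will compare vehicle with ACBI1 given from 24 hours before induction through day 9. Runs must show BRG1 depletion and maintained OCT4 and NANOG at induction. Cultures first dosed on day 0 will not be used to rule out a role, because that schedule can miss the phenotype despite rapid degradation. Onset will be estimated from starts on days 0–3, all continued to harvest. Duration will be estimated separately from day −1 starts with washouts on days 0–3 and verified recovery. Each arm will be compared with continuous treatment.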